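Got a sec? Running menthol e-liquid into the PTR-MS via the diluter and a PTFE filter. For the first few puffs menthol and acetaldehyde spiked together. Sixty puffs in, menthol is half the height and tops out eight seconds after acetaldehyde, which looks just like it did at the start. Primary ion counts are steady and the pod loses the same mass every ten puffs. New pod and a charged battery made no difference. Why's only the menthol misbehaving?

Your PTFE filter has most likely loaded up with propylene glycol and glycerol. Menthol dissolves in that film and bleeds out slowly, giving a lower, later peak, while acetaldehyde is volatile enough to pass straight through.

Swap the filter and take a few puffs. If the peaks line up again, that's it. If not, clean or replace the tubing and check the diluter for condensate.

To keep it away, change filters before the lag appears (try every ten puffs), dilute more, and keep the lines short and heated to around 60 to 80 °C. Warming the filter helps too, but evaporates droplet menthol, so you'd no longer be measuring just the gas phase.

Rerun the affected puffs, since menthol carrying over between them makes even the peak areas unreliable.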